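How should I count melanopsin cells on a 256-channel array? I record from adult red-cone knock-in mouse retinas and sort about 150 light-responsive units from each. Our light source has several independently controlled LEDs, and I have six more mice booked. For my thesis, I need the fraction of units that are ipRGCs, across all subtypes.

Most people would block synapses and count whatever still responds to 10 s steps. Expect that to find only about a third of putative ipRGCs, probably mostly M1. Weaker melanopsin currents seem to need synaptic drive to affect spiking.

Add a second classifier before the drugs. Make two spectra matched for both cone opsins but differing in melanopsin excitation, each bright enough to saturate rods. After 90 minutes of dark adaptation, interleave ten 10 s steps of each, with 80 s dark gaps. Pass units whose late or post-step firing is greater for the melanopsin-high spectrum (t-test, p < 0.0025) without a matching onset increase.

Then apply 80 µM DNQX and 130 µM DL-AP4, confirm that flash responses vanish, and test ten bright 10 s, 460 nm steps against baseline at the same threshold.

**Count units passing either test.** The two groups barely overlap, so demanding both discards nearly everything.

Results vary between labs, and roughly a third of positives may be false, so check your pipeline on melanopsin-knockout retinas.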